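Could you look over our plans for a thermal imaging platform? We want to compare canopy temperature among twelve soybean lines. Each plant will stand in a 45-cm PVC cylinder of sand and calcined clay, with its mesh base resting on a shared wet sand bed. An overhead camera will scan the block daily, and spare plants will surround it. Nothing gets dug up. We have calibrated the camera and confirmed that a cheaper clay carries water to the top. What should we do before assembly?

Fit polyethylene liners in all the cylinders, and prove that the cheaper clay supports soybean to maturity. Although you will never extract roots, wick-fed soybean in unlined PVC can be stunted and root shallowly. Your camera would then be accurately measuring plants limited by their containers.

1. Start with the clay. Raise a few plants through their whole life cycle in lined cylinders, ideally beside a mix you trust. Reject the product if it brings on necrotic spotting or early death, both of which can occur despite excellent wicking.
2. Run each liner the full length of its cylinder. Leave the base open and tap the mix down onto the mesh so that water can rise.
3. Treat the surrounding plants identically, because small ones would let extra light reach the edge of your block.
4. Reserve a few extra cylinders for checking rooting depth.

Support for liners comes from a single soybean system, and the mechanism is unsettled. You can gauge their importance on your platform by comparing shoot mass and root depth in replicated lined and unlined cylinders.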